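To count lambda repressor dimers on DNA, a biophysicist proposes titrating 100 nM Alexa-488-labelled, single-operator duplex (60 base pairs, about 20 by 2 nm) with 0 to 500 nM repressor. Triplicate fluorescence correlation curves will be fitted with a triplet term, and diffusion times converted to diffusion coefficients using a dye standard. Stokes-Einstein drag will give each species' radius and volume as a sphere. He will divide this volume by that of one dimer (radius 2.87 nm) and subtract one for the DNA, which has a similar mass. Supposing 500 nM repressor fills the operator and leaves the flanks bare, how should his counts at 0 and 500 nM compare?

The true occupancies are zero dimers without repressor and one at 500 nM. The calculation will return those numbers only if the DNA behaves hydrodynamically like one dimer and the volumes of the two add.

Similar mass does not ensure that. Diffusion measures drag, and a 60-base-pair duplex is a stiff rod with much more drag than a compact particle of the same mass. For a rod of length L and diameter d, the hydrodynamic radius is approximately L/[2(ln(L/d) + 0.37)]. With a length of 20 nm and diameter of 2 nm, this gives roughly 3.7 nm. The equivalent sphere has a volume of (3.7/2.87)³, or roughly 2.2 dimers. After subtracting one, he will count about 1.2 dimers on DNA that has never seen protein.

At 500 nM, a single dimer adds a bulge to the rod without lengthening it. Much of the drag still comes from the bare flanks, so the radius should rise only modestly, to roughly 4.0 to 4.3 nm, depending on how the protein sits. That corresponds to about 2.7 to 3.4 dimer volumes and a count near two. This estimate is less secure than the first, and because the radius is cubed, even a 5% measurement error becomes about 15% in volume. Triplicates, the triplet term and the dye standard improve the diffusion measurement but cannot correct the assumption about shape.

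He should use the measured free DNA as his reference and compare the complex with a rod-plus-protein model, or count labelled repressor directly by brightness or photobleaching steps. Simply subtracting the baseline would give only an approximate count, since hydrodynamic volumes are not additive.

As proposed, he will get roughly one dimer at 0 nM and roughly two at 500 nM. The count rises with binding, but both values are too high by about one.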